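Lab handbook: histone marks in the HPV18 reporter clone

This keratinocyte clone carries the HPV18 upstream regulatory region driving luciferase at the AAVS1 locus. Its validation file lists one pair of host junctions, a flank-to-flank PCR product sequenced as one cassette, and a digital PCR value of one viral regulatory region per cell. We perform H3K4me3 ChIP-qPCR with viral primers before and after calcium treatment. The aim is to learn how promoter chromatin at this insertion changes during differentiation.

The whole-cell count is one, and the sequenced insertion already contains that copy. Viral primers therefore report on this site alone.

Attribution becomes difficult when cells carry many copies, since a tandem array of purely viral DNA can go undetected alongside a mapped virus-host array. Such lines need their copies sorted by fiber-FISH and a Southern blot with an enzyme that cuts the virus once. This clone needs neither, so follow the standard procedure.

1. Start treated and untreated cultures from the validated stock, so that the recorded structure applies to both.

2. Reserve an input aliquot from each chromatin preparation, because the amount of starting material varies.

3. Immunoprecipitate H3K4me3 alongside an IgG control, which shows nonspecific recovery.

4. Amplify the viral region, an active host promoter and an inactive region. The host targets show whether the ChIP worked comparably in both conditions.

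5. Calculate percent input as 100 × 2^(adjusted input Ct − ChIP Ct), adjusting the input Ct to represent the whole sample.

6. Compare independent replicates and attribute the change to the AAVS1 insertion, since no other viral template contributes.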